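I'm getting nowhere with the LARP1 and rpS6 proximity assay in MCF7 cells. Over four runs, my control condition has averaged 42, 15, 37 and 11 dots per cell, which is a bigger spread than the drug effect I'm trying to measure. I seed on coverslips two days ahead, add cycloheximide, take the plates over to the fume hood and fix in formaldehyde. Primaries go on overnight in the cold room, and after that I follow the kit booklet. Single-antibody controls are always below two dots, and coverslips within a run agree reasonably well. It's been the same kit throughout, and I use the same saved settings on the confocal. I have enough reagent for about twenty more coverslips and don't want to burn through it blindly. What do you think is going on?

My best bet is that the cells are in a different state at fixation each time. LARP1's association with ribosomes responds to mTORC1, which shifts with density, spent medium and time out of the incubator. Variable cycloheximide exposure could contribute too. It can itself activate mTORC1, and a long, strong treatment can lower the signal for proteins that need active translation to stay on ribosomes. That may not apply to LARP1, but check whether your two low runs sat in it longer.

Seed a counted number, feed with the same serum lot two hours before treatment, and omit cycloheximide unless you need it, otherwise timing exactly five minutes at 100 µg/ml. Carry plates individually on a warm block and fix immediately in fresh 4% formaldehyde for 15 minutes.

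The other good candidate is amplification, which is sensitive to time and temperature and affects a whole run together. Use a prewarmed humid chamber, drain the wash buffer thoroughly and keep the enzymes in a freezer block.

Eight coverslips should help separate these. Fix four from each of two independent platings using your current routine, store them in cold PBS, then put two from each plating into each of two PLA runs. Differences that follow the plating implicate culture, cycloheximide or fixation, while those that follow the run implicate staining. Stain extra coverslips for phospho-S6 by ordinary immunofluorescence, which checks mTORC1 without using kit. If you keep cycloheximide, blot for phospho-eIF2α, a marker of initiation arrest, which should stay at untreated levels.

That leaves twelve for three paired drug and vehicle experiments in duplicate, ideally stained together. Analyse the ratios within each experiment, and try that on any existing drug data first, since the effect may already be consistent.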